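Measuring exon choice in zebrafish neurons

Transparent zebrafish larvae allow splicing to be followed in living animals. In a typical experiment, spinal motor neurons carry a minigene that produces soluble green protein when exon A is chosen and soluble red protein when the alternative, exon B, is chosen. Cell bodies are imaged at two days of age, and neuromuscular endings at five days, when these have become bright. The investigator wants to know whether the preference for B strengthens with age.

This design confounds age with location. Soluble reporters can favor the dominant exon more in terminals than in somata, so compare ages within one compartment. The evidence comes from one fly gene and needs checking in fish.

Image both compartments with a second, color-swapped construct as well. At each age and site, the calibrated B:A reporter ratio is sqrt(R1 × R2), where R1 is red/green with B red and R2 is green/red with B green. For each construct, compute log2[(terminal B/A)/(somatic B/A)]. Matching signs suggest an exon-linked shift, while opposite signs implicate color.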